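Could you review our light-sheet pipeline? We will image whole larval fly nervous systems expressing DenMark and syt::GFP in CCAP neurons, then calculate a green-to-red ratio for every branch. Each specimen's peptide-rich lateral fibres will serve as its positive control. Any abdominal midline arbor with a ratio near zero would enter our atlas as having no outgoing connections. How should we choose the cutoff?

No cutoff on that ratio will support the entry. These midline arbors have strong DenMark and little or no syt::GFP, yet they make output synapses containing small clear vesicles. The lateral fibres shine in the same specimens, so your control would pass while the pipeline discarded real connections.

Add a separate cross of your driver to nsyb::GFP. Stain both genotypes for GFP and CCAP under identical conditions, acquire them with the same settings, and compare midline with lateral branches within each specimen. Have the software flag peptide-free stretches that show nsyb::GFP where syt::GFP is missing. Treat primary neurites separately, as their signal may well represent vesicles passing through.

Take flagged regions to immunogold electron microscopy and look for clustered clear vesicles or a dense bar facing a postsynaptic thickening. A T-bar is not required. Unflagged regions can still have outputs, since nsyb::GFP itself labels these arbors weakly and patchily.

Replace "no outgoing connections" with "output undetected" for branches blank in both genotypes, and enter "unresolved" until the second cross is imaged.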